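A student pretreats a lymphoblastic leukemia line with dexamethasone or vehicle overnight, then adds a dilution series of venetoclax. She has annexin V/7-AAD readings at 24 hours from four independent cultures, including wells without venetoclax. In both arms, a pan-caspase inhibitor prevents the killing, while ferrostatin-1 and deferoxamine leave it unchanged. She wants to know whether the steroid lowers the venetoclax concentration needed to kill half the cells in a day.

**1. When might dexamethasone's early sensitization turn into protection?**

This can happen during slow ferroptosis, apparently because ferritin induction lowers labile iron and eventually outweighs glutathione loss. Each time point then needs its own comparison.

**2. Does that apply here?**

No. The inhibitors identify caspase-dependent death that does not need iron, so storing iron would not oppose it.

**3. How should she proceed?**

She should normalize each arm to its venetoclax-free wells, fit ordinary dose-response curves, and compare log IC50 values, paired by culture, reporting the shift at 24 hours.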